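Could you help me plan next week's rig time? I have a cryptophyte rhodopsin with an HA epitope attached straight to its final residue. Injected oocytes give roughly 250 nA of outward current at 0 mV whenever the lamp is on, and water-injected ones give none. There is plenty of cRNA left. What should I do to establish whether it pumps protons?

Photocurrents appear when enough rhodopsin reaches the oocyte surface and moves charge in the light. Poor delivery or a C-terminal tag, even a short one, can leave a real pump silent, and then you would need untagged and trafficking-enhanced versions. Your 250 nA shows that this construct arrives and works, so use the cRNA you have.

Inject about 30 ng per cell, then allow two to three days at 16°C in 1 µM all-trans-retinal. Prepare a known pump and water controls alongside it.

On the rig, measure light-minus-dark current between −120 and +30 mV. Repeat after exchanging sodium for N-methyl-D-glucamine, after exchanging chloride for aspartate, and with bath pH spanning roughly 5.6 to 8.8.

You can call it an outward proton pump if neither exchange removes the response and the current stays outward, shrinking as the bath acidifies or the voltage becomes more negative. Should it change sign, suspect a channel and check your clone, particularly the conserved arginine in helix III.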